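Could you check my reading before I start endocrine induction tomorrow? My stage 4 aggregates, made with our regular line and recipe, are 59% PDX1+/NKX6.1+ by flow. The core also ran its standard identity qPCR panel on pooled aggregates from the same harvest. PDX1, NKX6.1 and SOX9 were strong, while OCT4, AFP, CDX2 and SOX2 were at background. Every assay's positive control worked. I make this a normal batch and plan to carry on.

Carry on as planned. A double-positive count becomes misleading when those cells also run an intestinal program, as can happen without BMP inhibition. I would then measure CDX2 within the NKX6.1+ cells. Your whole harvest has only background CDX2, however, and progenitors make up most of it, so widespread co-expression has nowhere to hide. Accept the 59% against your normal release range and begin induction tomorrow. Keep your customary C-peptide/NKX6.1 measurement at the end, since no progenitor profile guarantees the final yield.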